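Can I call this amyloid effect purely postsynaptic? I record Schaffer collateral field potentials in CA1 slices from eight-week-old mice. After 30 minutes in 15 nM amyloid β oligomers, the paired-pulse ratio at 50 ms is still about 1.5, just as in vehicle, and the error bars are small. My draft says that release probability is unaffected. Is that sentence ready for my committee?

Not yet. Write that the unchanged ratio does not exclude altered release. Doses like yours can increase release, while around 400 nM can reduce it.

Your ratio also depends on AMPA receptors. If the first pulse normally desensitizes some, oligomers that desensitize them at rest could push the ratio upward, cancelling the fall expected from greater release. Small error bars cannot expose that bias. This explanation is unreplicated, and labs disagree about whether desensitization normally lowers the ratio, so check your own preparation.

The most useful addition is FM1-43 unloading or phluorin imaging in oligomers versus vehicle, since neither relies on postsynaptic receptors.

For support, repeat your recordings with 100 µM cyclothiazide in both groups to block desensitization, matching solvent and exposure time. Allow at least 10 minutes, record baseline pairs including 25 and 50 ms intervals, and repeat 30 minutes after adding oligomers or vehicle. A lower ratio with a larger first response supports increased release. Cyclothiazide can itself alter release, so include time-matched slices without it. If the methods conflict, favor imaging.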